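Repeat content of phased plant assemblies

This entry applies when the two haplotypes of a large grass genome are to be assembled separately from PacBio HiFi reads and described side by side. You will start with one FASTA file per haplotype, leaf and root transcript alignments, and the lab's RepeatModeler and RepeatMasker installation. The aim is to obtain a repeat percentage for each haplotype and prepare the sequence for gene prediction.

Long reads carry many tandem arrays into an assembly, but those arrays enter a repeat table only if the software recognizes them. In the slug Deroceras laeve, RepeatModeler and RepeatMasker find almost no satellites and miss most tandem sequence, leaving Tandem Repeats Finder (TRF) to add a further quarter or more of that large long-read assembly. The slug does not tell us the size of any gap in a grass, so follow these steps for each haplotype.

1. Build the library and run RepeatMasker, because this supplies the interspersed repeats and your baseline.

2. Convert the interspersed hits to Ns in a working copy, so that the next search does not recount them.

3. Run standalone TRF on the working copy. This is the essential step, because it finds arrays without a library. Log the settings, since units longer than the maximum period will not be reported.

4. Merge overlapping calls, because the same array can be listed under several periods.

5. Divide the length of the union of TRF and RepeatMasker intervals by the haplotype's length. This gives a total in which no base counts twice.

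6. List the bases gained over all RepeatMasker hits, including simple and low-complexity ones, as a separate category. This shows how heavily the total depends on TRF.

7. Where the gain is large, try lowercasing the union on a single chromosome before gene prediction. This lets you see whether the extra softmasking falls on coding exons supported by the leaf and root transcripts.

Is this sure to work? You can rely on steps 1 to 6 to show how much coverage TRF adds at your settings. Step 7 is only worth a try, as better gene models are not an established result of the wider mask. Always report the combined totals, and adopt the wider mask only when it leaves supported coding exons largely untouched.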